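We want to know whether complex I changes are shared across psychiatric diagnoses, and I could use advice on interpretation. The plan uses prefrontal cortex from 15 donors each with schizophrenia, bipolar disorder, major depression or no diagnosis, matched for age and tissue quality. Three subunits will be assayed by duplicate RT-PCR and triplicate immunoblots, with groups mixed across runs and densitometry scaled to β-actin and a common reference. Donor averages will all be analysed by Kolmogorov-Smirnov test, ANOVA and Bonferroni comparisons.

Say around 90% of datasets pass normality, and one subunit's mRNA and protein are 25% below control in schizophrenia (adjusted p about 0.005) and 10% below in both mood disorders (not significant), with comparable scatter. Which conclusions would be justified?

You could conclude that this subunit's mRNA and protein are reduced in prefrontal cortex from the schizophrenia donors. Whether the reduction is shared with the mood disorders or specific to schizophrenia would remain open.

The datasets that fail normality might seem to undermine the ANOVA, but about 5% would fail by chance, and ANOVA tolerates moderate departures well with equal group sizes and comparable scatter. It would take extreme outliers to overturn an adjusted p of 0.005, and those should have inflated one group's scatter. Agreement between mRNA and protein adds confidence.

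Your figures imply a standard error of roughly 7 percentage points for a group difference. Each mood disorder estimate therefore has a rough 95% interval from 24% below control to 4% above, which includes both no change and nearly the schizophrenia effect. The 15-point gap between schizophrenia and either mood disorder would probably not survive Bonferroni correction. Report those direct contrasts with their intervals, and describe the mood disorder reductions as smaller estimates that this sample cannot distinguish from zero.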